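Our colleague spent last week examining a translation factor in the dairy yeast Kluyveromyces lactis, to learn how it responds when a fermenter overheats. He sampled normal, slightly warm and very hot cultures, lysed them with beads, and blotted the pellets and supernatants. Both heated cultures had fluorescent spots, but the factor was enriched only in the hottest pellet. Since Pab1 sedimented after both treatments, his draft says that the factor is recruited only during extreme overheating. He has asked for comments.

The blots support a stable association after extreme heat, but they cannot exclude recruitment in the warm culture, where he also saw spots. Mild-heat assemblies can lose proteins during extraction. The Pab1 band shows only that Pab1 was retained.

I recommend repeating the experiment with half of each culture crosslinked immediately after treatment. He should add formaldehyde to 1%, leave the cells on ice for one hour, quench with 0.1 M glycine, and wash before bead lysis. The other halves should remain native. Twenty minutes at 95°C in sample buffer should reverse the crosslinks for blotting.

The deciding comparison is the pellet-to-supernatant ratio of fixed warm cells against that of fixed normal cells. An increase absent from the native pair would suggest that the factor is recruited but loosely held. Pyruvate kinase must stay soluble, or he should shorten fixation and check cell breakage.

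Support for this recipe is narrow and comes from another yeast, so he should judge it against spot counts. Meanwhile, the claim that recruitment requires extreme overheating should come out.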